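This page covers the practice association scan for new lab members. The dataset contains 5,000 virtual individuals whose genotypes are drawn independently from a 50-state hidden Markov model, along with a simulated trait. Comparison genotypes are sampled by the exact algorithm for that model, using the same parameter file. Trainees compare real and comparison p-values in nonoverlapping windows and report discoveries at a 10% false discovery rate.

1. Keep the supplied knockoff generator. Marginal scores can inflate errors when a fitted model misses real genotype correlations, but here the model produced the data, so its knockoffs are exact.
2. Calculate W as the real −log10(p) minus the knockoff value, using identical tests so that null signs are balanced.
3. Select W ≥ t at the smallest positive t where (1 + count of W ≤ −t)/max(1, count of W ≥ t) ≤ 0.10, because negative values estimate false positives.
4. Report the target unchanged, since the guarantee applies.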